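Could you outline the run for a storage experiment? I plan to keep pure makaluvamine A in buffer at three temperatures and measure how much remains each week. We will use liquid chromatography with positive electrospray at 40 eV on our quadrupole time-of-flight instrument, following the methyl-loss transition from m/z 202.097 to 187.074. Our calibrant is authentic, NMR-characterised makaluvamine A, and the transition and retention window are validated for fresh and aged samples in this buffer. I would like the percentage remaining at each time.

Use the transition as planned. Methyl loss causes trouble when it is taken as proof that an unknown is N-methylated, because methyl-free makaluvamine I also loses •CH₃ in positive electrospray at 40 eV on this type of instrument. You are measuring a known compound against its own standard with a validated assay. No structural conclusion rests on the loss, and it makes no difference which carbon leaves.

1. Prepare one starting solution and divide it among replicate sealed vials for each temperature and sampling date. Keep the container type and light exposure the same throughout.
2. Analyse replicate starting samples immediately. Their mean concentration is the baseline for all later results.
3. On each sampling day, make fresh calibration solutions from the authentic material in the same buffer, covering the validated range. This keeps weekly changes in instrument response from looking like decay.
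4. Bring the stored samples to the same temperature, dilute them into that range, and record each dilution factor.
5. Inject them in random order, with the blanks and quality controls your assay normally includes.
6. Extract the signal for m/z 187.074 from precursor 202.097, using your established mass tolerance, and integrate it within the validated retention window.
7. Fit the calibration with your usual weighting. For a straight line, concentration equals peak area minus intercept, all divided by slope. Multiply by the dilution factor. Report anything under the quantification limit as below that limit.
8. Calculate the percentage remaining as 100 times the concentration on that date divided by the starting concentration. Do this for each vial, then take the mean and standard deviation for each condition.

Plot those percentages against time for the three temperatures, report them as makaluvamine A remaining, and choose the storage temperature that keeps it within your acceptable range for as long as you need.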